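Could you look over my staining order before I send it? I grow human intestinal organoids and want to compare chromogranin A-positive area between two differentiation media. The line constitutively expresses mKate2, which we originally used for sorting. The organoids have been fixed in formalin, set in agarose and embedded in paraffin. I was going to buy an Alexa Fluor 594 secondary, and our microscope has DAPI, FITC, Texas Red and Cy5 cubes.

Buy Alexa Fluor 647 and use the Cy5 cube. Your sorting marker can remain fluorescent in dewaxed paraffin sections without retrieval or antibodies. Under Texas Red, whole organoids could then join your sparse Alexa Fluor 594 signal and inflate its area.

Evidence for this persistence is qualitative and comes from mouse tissue, so check your material. Mount dewaxed, rehydrated sections of labeled and parental organoids from each medium with just DAPI, and image all channels at matched settings. Proceed once those labeled sections show virtually nothing above your Cy5 threshold.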